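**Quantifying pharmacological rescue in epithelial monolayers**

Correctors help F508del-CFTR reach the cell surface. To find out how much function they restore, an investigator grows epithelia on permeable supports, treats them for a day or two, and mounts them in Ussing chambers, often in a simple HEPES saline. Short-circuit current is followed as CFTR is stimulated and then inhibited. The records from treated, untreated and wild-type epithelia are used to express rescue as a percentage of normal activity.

The answer depends strongly on whether the recording bath contains phosphate. Without it, expect lumacaftor-rescued current to fall to roughly a quarter to a half of its value. Rescue by triple therapy also reads lower. Wild-type current is essentially unaffected, so normalization cannot cancel the loss. Steady traces and full inhibitor block do not rule it out, and phosphate in the growth medium gives no protection.

1. Prepare both baths with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, subtracting the 4.9 mM potassium they supply from the KCl. Store calcium and phosphate stocks separately. After mixing, bring the pH to 7.4 at 37°C and inspect for precipitate.
2. Retain apical sodium, without which the enhancement disappears. Use sodium gluconate for any chloride gradient and amiloride to block airway sodium channels.
3. Record corrected, vehicle and wild-type epithelia in the same solutions. Take I as the CFTRinh-172-sensitive current, since the forskolin response misses current already flowing after triple therapy.
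4. Calculate 100 × I(corrected)/I(wild-type), and present the vehicle value with it.
5. Run matched inserts with and without phosphate at equal potassium, chloride and pH. I(with)/I(without) should exceed one for corrected cells and lie near one for wild-type.
6. For a faster check, add pH-matched phosphate apically to a bath lacking it and allow about ten minutes. Verify any rise with CFTRinh-172, because phosphate transport can carry current of its own.

Label older phosphate-free values as condition-specific and probably low. Repeat those measurements instead of rescaling them, since no single factor is known to suit all cells and protocols.

Sodium-coupled phosphate uptake probably helps the mutant channel open, but the evidence is thin and rests on one concentration, above that of plasma. The transporter, mechanism, best concentration and clinical relevance remain unsettled. Do not assume that the effect extends to low-temperature rescue or other mutations.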